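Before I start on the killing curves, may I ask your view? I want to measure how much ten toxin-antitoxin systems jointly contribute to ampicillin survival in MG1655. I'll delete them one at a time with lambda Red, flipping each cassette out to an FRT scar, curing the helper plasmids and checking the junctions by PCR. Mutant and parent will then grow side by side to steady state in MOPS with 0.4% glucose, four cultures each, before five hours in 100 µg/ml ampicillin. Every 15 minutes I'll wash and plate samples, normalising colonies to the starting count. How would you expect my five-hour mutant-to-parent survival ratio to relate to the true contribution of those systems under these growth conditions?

I'd expect your ratio to be a fair estimate of the systems' joint contribution under these conditions, within the scatter of the assay. A ratio near one would mean they add little, while 0.1 would mean that removing them costs about 90% of the survivors. My guess is that it will be near one, since balanced growth gives the toxins little reason to become active.

The part I pause over is the accumulation of FRT scars. Each round of Flp can act on the old sites as well as the new cassette, so a rearrangement is quite possible. To distort your ratio, though, it would have to persist in the strain and appreciably change growth or ampicillin killing. Recombination between distant scars in the same orientation would usually delete essential genes, so those cells drop out. Oppositely oriented scars give inversions, which keep the gene content and break the chromosome at loci you have already deleted. An inversion that seriously upset replication should reveal itself as slower growth while you bring the cultures to steady state side by side. Either event also separates a scar's original flanks, so your junction PCRs, run across all ten loci in the final strain, would expose it. With those products intact and doubling times matched, I wouldn't attribute a survival difference to the scars.

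The rest of the design suits the question. Steady-state growth dilutes out dormant cells carried over from stationary phase, washing removes the drug before plating, and normalising corrects for starting density. Both curves should fall steeply and then flatten into a slow tail, with the five-hour point reflecting that persister fraction. Compare log survival across the four cultures and give the ratio with its confidence interval. Persister counts are noisy enough that a twofold difference may be hard to resolve, but a tenfold one should be clear.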